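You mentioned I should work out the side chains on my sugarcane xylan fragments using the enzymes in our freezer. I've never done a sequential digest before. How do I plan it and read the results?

Use one enzyme at a time and save a sample after each, so that every change has one explanation. First check the freezer enzymes' families and pH ranges. I would start with GH62 for arabinose on singly substituted xylose, follow with GH115 for glucuronic acid, then repeat GH62 to catch anything newly exposed. Finish with GH51 if you have it, since arabinose or glucuronic acid on the adjacent xylose can block GH62.

Try 200 µL of fragments at 1 mg/mL in 50 mM ammonium acetate, pH 5.5 to 6, with about 0.5 µM enzyme overnight at 30 to 37 °C. After each step, heat at 95 °C for ten minutes, save 30 µL and cool fully before continuing. Include a no-enzyme control, each enzyme alone and a known substrate for each.

By MS, a loss of 132 Da means a pentose, 176 means glucuronic acid and 190 means its methylated form. Arabinose and xylose weigh the same, so identify the released sugar by HPAEC. A peak that responds only after another enzyme was probably blocked by whatever that enzyme removed. One that responds to GH51 but not GH62 suggests neighbouring side chains, though this may not hold for every enzyme, so check by MS/MS.

Survivors may contain doubly substituted xylose, which needs a GH43 specific for it, or arabinose capped with xylose, which is best confirmed by MS/MS. Adjacent arabinose can also block GH115, so retry it after GH51. If your xylan was not alkali-extracted, first remove blocking esters with 0.1 M NaOH for a few hours at room temperature, then neutralise.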